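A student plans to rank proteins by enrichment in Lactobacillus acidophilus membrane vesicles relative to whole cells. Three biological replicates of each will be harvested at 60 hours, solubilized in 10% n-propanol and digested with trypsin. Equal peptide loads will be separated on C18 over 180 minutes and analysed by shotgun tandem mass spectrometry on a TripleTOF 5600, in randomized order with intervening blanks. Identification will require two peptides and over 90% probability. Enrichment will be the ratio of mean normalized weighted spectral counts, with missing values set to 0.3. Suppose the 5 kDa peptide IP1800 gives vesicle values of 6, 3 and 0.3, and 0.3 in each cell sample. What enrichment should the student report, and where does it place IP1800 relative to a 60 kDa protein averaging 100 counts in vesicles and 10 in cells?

The vesicle mean for IP1800 is (6 + 3 + 0.3)/3 = 3.1, and dividing by 0.3 gives 10.3. The 60 kDa protein gives 100/10 = 10. Larger proteins yield more spectra, but that factor largely cancels in a ratio for the same protein, provided it is measured in both fractions.

A 5 kDa peptide yields few tryptic fragments, so a single missed selection for fragmentation could leave it below the two-peptide requirement. This may explain the missing vesicle value, but the effect on the numerator is limited. Replacing that value with 3 or 4.5 would raise the ratio to about 13 or 15, leaving the broad interpretation unchanged.

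The denominator matters much more, because IP1800 was never quantified in cells and 0.3 is only a placeholder. Using 0.1 for missing values would give about 30, and using 1 would give about 3.3, while the larger protein would stay at 10. Size also stops cancelling once a fixed value is substituted. At the same molar abundance as the 60 kDa protein in cells, IP1800 would be expected to give very roughly 0.8 counts and would usually go unidentified. The data therefore fit anything from a few-fold enrichment to near-exclusive presence in vesicles, a range that spans the comparator.

The student should report IP1800 as detected in two of three vesicle samples and no cell samples, with a nominal enrichment of 10.3 clearly marked as dependent on imputation. The formula places it essentially level with the 60 kDa protein, but that tie comes from the choice of 0.3, and 10.3 is not a lower bound either. IP1800 belongs in a separate list of proteins detected only in vesicles. Establishing its true rank requires measurement in both fractions, using extracted precursor intensities or, preferably, targeted mass spectrometry with a labelled peptide standard.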